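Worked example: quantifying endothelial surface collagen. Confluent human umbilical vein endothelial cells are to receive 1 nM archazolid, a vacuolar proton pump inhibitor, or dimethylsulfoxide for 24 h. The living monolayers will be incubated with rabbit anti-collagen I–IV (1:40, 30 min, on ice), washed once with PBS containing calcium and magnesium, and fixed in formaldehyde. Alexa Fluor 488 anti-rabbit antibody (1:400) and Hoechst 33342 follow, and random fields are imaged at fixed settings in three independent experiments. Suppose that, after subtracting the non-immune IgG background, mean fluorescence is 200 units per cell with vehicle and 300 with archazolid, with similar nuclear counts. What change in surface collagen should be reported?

We have 300 divided by 200, or 1.5, with background removed and cell numbers similar. Let's imagine that figure proves misleading and ask what the controls could have missed.

Non-immune IgG would not reveal specific staining of intracellular collagen, which archazolid could increase by slowing lysosomal degradation. But the primary antibody has to reach that pool. We apply it to living cells on ice, where endocytosis is essentially stopped and intact membranes exclude IgG. We then wash before fixing, so even if formaldehyde lets some secondary antibody in, there is little primary inside to find. Leaky cells would have to supply a third of the treated signal to explain the increase. That is unlikely after this short, low-dose treatment without cell loss, and we would see conspicuous cells with bright cytoplasm.

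We could also be staining matrix beneath the cells if treatment opened gaps, which nuclear counts alone would miss. However, the monolayers start confluent, both groups get the same brief chilling, and calcium and magnesium in the wash support junctions and attachment. Enough retraction to add 50% should appear as bright patches between cells in the images we already have, and nothing described suggests it.

So we report an approximately 50% increase, or 1.5-fold, in surface collagen immunofluorescence per cell with archazolid, with the variation across the three experiments. This describes antibody-accessible collagen I–IV collectively, without distinguishing between the types.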